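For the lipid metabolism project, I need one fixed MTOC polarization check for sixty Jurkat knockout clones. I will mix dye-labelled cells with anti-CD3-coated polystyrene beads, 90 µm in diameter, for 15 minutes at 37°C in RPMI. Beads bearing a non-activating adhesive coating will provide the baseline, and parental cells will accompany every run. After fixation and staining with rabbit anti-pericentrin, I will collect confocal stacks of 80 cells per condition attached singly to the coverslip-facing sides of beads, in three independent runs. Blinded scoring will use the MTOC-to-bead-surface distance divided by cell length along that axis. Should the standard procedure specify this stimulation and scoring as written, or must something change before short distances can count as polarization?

A 90 µm bead is nearly a flat surface to a Jurkat cell about 12 µm across, so the cell cannot wrap around it, and a single contact defines a clear axis. Polystyrene that thick would badly distort light passing through it, but you are selecting cells on the coverslip-facing side, where the light reaches the cell first. Some measurement axes will lie partly along z, where resolution is poorer, yet a compact pericentrin spot can be located well enough to detect a shift of several micrometres.

The more serious question is whether a short distance could arise without signalling. Adhesion, nuclear position or confinement near the coverslip could each bias where the MTOC sits. Your adhesive beads share that geometry, however, so they supply a measured baseline. Anti-CD3 also makes cells spread, which shortens the raw distance, but dividing by cell length along the same axis accounts for the overall flattening.

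Fifteen minutes at 37°C is a suitable interval for reorientation. Contacts will vary in age because cells meet beads at different times, but the parental cells experience the same variation in every run. The rabbit primary lets you distinguish pericentrin from the usual mouse anti-CD3 coating, and any faint surface staining would look quite unlike a centrosome.

Scoring only attached cells means that you measure polarization once contact has formed, which is the purpose of this check. Eighty cells per condition should define each distribution adequately, while blinding and three independent runs address scorer bias and daily variation across the sixty clones.

Specify the stimulation and scoring as written. I am confident that normalized distances reproducibly shorter than the adhesive-bead baseline can count as MTOC polarization, with each clone judged against the parental cells in its run.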